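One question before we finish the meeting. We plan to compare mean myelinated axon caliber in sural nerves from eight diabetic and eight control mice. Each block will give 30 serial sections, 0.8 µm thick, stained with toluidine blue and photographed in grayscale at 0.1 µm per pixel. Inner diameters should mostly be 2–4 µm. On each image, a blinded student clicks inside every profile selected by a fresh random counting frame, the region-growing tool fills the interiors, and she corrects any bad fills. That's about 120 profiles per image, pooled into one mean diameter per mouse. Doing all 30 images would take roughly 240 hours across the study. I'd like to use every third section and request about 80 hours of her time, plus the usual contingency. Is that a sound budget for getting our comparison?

The arithmetic holds: 16 mice with 30 images each is 480 images, so 240 hours means half an hour apiece, and every third section takes 80 hours. I see little to fear from resolution, since the interiors span 20 to 40 pixels. Pale axoplasm inside dark myelin should suit region growing in grayscale, and she corrects failures while blinded.

Could skipping sections lose information? The whole series covers only 24 µm, far less than a typical internode, so essentially the same axons appear throughout. Skipping loses very little. But that makes me question keeping even ten sections, only 2.4 µm apart. Fresh frames do pick up different axons, so the extra images aren't pure duplicates. Still, a mouse sural nerve typically contains several hundred to about a thousand myelinated fibers, and 1,200 selections would measure many of them repeatedly.

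What precision does that effort buy? If I assume a within-nerve standard deviation of 0.8 µm, generous for diameters mostly between 2 and 4 µm, and treat selections as roughly independent, the sampling error of a mouse's mean is about 0.07 µm with one image, 0.04 with three and 0.02 with ten. Regional clustering of fiber sizes would raise these, which makes me reluctant to rely on one frame. But the comparison rests on eight mice per group. Sampling would contribute only about 0.02 µm to the error of the group difference with three images, against 0.01 with ten. Both are under 1% of a 3 µm diameter, and extra images do nothing to reduce real variation between animals.

So I'm confident that 80 hours is enough, and fairly confident that most of it is unnecessary. I would measure three sections per mouse, from the beginning, middle and end of the series, each with its fresh random frame, and request 24 hours plus the usual contingency.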